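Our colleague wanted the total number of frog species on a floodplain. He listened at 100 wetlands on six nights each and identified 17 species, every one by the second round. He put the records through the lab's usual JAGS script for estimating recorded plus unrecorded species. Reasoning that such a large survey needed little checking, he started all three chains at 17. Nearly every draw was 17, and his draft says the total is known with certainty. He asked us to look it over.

Seventeen may be right, but these chains cannot establish certainty. Confirm that the script uses data augmentation with a Beta(0.001, 1) inclusion prior. In that JAGS setup, inclusion indicators mix most slowly when almost no species were missed. Richness R-hat can exceed 1.5 or reach infinity, and identical starts can disguise sticking as precision. Patchy surveys tend to mix more freely, while giving wide and often excessive totals.

He should first average [1 − ψ(1 − (1 − p)^6)]^100 over his fitted community distributions of occupancy ψ and nightly detection p. A missed fraction near zero puts him in the range where sticking is a risk.

Next, he should restart with few, many and all unrecorded species switched on, and compare the richness traces chain by chain. The hyperparameters need their own diagnostics, since they can converge while richness does not. Longer runs may not remove the sticking, and any that persists belongs beside the estimate in his report. The draft should also allow for frogs that hardly ever call, which no diagnostic can exclude.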